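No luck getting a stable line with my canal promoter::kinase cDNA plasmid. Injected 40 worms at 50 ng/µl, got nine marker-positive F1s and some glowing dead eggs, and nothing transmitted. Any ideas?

My best bet is that the kinase is toxic at 50 ng/µl. Glowing dead eggs suggest that embryos receiving the most DNA die, leaving F1s with too little to transmit. However, nine F1s from 40 worms is also a low yield, and often only about one in ten transmits, so injection efficiency could explain much of this.

I'd work through it in this order:

1. Lower the dose. Try the plasmid at 1 and 5 ng/µl, with your marker and enough carrier, such as pBluescript or DNA ladder, to reach 100 ng/µl. Too little total DNA makes heritable arrays harder to get.
2. Inject marker and carrier alone in the same session. Good injections should give several positive F1s per surviving mother. If this control is poor too, work on the needle, gonad filling and recovery. If only the kinase mixes give dead eggs, the plasmid or its prep is responsible.
3. Check the rest of the mix. Repurify the DNA and spin it hard for ten minutes before loading. Some markers are toxic themselves, so keep myo-2::mCherry, for example, near 2.5 ng/µl.
4. If deaths persist, compare a kinase-dead version and the promoter driving only GFP. Healthy kinase-dead lines implicate kinase activity, whereas trouble with the GFP construct points to the promoter. The GFP also reveals any embryonic expression outside the canal, which can occur with pgp-12 and glt-3. If you see that, kinase in those cells might be killing the eggs, so try the 785 bp upstream of the T28H11.8 start codon, which appears more specific.

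Aim to single 30 to 50 positive F1s per mix, and keep the slow growers, checking their plates for a few extra days. Look for clear, fluid-filled or rod-like L1s too, since these suggest that the construct is damaging the excretory system.

If even 1 ng/µl fails while the controls work, switch to a single-copy insertion by MosSCI or CRISPR, which is the better choice for rescue anyway. If overexpression is the goal, make it conditional, for example with a floxed stop cassette and heat-shock Cre, so you can establish the line before the kinase comes on.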